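In budding yeast, deleting the Mediator subunit Med16 raises the ChEC-seq signal of a free-MNase control driven by the MED8 promoter. ChEC-seq maps binding by fusing a protein to the DNA-cutting enzyme MNase, with unfused (free) MNase measuring background. The usual normalization, dividing by genotype-matched free MNase, therefore understates mutant binding to the extent that the fusion does not share the control's rise. How much it shares isn't established.

The mutant contains more free MNase, which may explain the extra signal. More open chromatin may also contribute, and division would correct for that if it affects fusions equally.

Check first in existing data by comparing depth-scaled free-MNase signal between genotypes. Use the windows you score, since signal scaled to a fixed total cannot rise everywhere. Do the same for other mutants, control promoters, growth conditions or rapid protein depletion, where a shift isn't established. The usual normalization remains right for calling sites within one wild-type strain and condition.

Also compare fusion levels by western blot, since deleting Med16 changes some fusions' abundance.

If the control's signal differs beyond replicate variation, calculate both fusion/control and the following within-library ratio, which is workable but not known to be better. It uses transcription end sites (TESs) as accessible background, so it requires that your factor avoids gene ends and that the mutation does not selectively alter their accessibility.

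1. Scale libraries to counts per million and average replicates that agree.
2. For each gene, sum signal in the 500 bp upstream of the transcription start site (U) and the 500 bp centered on its TES (T).
3. Calculate log2(U/T) for each fusion and, separately, for free MNase.
4. Compare genotypes across predefined gene sets with a Wilcoxon rank-sum test.

If low TES counts destabilize replicate ratios, try a minimum count. If TES windows overlap a neighbor's bound upstream region, try repeating without them.

This ratio distinguishes retained from reduced Mediator subunits across gene sets, but it can miss losses apparent in signal tracks. Its reliability for single genes and its independence from enzyme dose aren't established. Rely on it only if the free-MNase ratio is low and similar in both genotypes and the wild-type fusion clearly exceeds it.

If the control's signal and fusion levels are stable, keep the usual normalization. If only the control shifts, report changes on which both ratios agree. When they disagree or the TES ratio is unsuitable, test the same sites by chromatin immunoprecipitation. If a fusion's abundance changes, try rapid depletion instead of deletion, confirming that fusion levels and the control stay stable.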